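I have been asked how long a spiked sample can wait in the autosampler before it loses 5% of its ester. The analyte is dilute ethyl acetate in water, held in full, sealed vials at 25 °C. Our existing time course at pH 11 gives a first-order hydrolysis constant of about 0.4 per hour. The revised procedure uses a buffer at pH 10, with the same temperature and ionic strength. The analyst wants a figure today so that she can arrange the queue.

Would scaling by hydroxide mislead me? It does for 2-(dimethylamino)ethyl acrylate polymers, where esters sit among amino groups and accumulating carboxylates, so acid protects less than expected and early loss outruns later loss. Ethyl acetate is a small neutral molecule with no such neighbours, and hydroxide dominates its hydrolysis at both pH values.

I can therefore divide the rate by ten as usual, giving 0.04 per hour. The limit is −ln(0.95)/0.04, or about 1.3 hours. I will tell her to inject each sample within an hour of spiking.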